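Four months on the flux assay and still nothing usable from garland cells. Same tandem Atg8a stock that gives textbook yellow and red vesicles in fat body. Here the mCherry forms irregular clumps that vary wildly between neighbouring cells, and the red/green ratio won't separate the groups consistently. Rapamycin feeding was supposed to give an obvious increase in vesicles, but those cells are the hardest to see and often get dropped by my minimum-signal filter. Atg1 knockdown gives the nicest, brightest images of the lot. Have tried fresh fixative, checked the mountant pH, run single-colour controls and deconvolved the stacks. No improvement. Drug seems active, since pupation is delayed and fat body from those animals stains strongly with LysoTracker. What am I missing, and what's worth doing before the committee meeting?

I think the assay may be working, with the response showing up as loss of reporter. Atg8a is itself consumed by autophagy, and garland cells seem to degrade it too fast to show the large vesicles you see in fat body. Rapamycin would then clear the reporter, Atg1 knockdown would let it build up, and your filter would discard the strongest responders. The red clumps are probably long-lived mCherry, so drop the ratio and puncta counts here. Measure whole-cell GFP and read lower as more autophagy. This is a relative index and may not hold in every setup, so check it with the controls below.

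The main alternative is that rapamycin reduces reporter synthesis. Also, if your driver is active elsewhere, these scavenging cells could be taking up reporter from the haemolymph.

Here is what I'd do before the meeting:

1. Reanalyse your existing images without the minimum-signal filter. Outline cells in a consistent plane using transmitted light or another independent channel, and measure background-subtracted mean green, using only matched acquisition settings. Average per animal and divide by the control mean. I'd expect green to be lowest with rapamycin and highest with Atg1 knockdown. Tally how many cells the filter removed from each group too.
2. Run vehicle and rapamycin with and without a lysosomal block. Reasonable starting points are chloroquine at about 2.5 mg/ml in food overnight, or 100 to 200 nM bafilomycin for two to four hours ex vivo. Green returning strongly in rapamycin cells supports rapid turnover, while cells staying dim points towards reduced synthesis. Confirm the block with LysoTracker.
3. Feed rapamycin to Atg1 knockdown larvae. If they stay bright, the dimming depends on autophagy. Plain UAS-GFP under the same driver provides a check on expression. Match temperature and UAS transgene number across groups.
4. Stain for endogenous Ref(2)P, which should fall with rapamycin and accumulate with Atg1 knockdown. This is also your fallback readout if the reporter stays awkward. Later, electron microscopy can confirm whether the dim cells are rich in autolysosomes.

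If time is short, do the first two, and stop adjusting fixation and deconvolution. The fat body result shows the drug is active in the animal, but garland cells needn't look the same. For the committee, show the unfiltered three-group GFP comparison and present rapid turnover as the hypothesis you are now testing.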